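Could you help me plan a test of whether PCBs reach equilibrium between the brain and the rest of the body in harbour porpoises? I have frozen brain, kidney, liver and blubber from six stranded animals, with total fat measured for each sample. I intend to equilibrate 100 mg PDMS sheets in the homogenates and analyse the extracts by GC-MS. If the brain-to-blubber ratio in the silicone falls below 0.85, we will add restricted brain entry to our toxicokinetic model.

Lipid absorbed by the sheets could push you past that threshold by itself, because it brings extra PCBs into the extract. Gains of 0.3% in brain and 1.2% in blubber would make a true ratio of 1 read about 0.84.

Your fat measurements cannot repair this. Uptake varies by organ, often twofold or more, and brain tends to give half the gain of kidney despite being fattier.

1. Weigh each clean, dry sheet on a microbalance, and use enough tissue to keep depletion below 5%.
2. Expose at 4 °C, allowing two to three days for blubber. Give lean tissues seven to nine days, moving the sheets eight to ten times daily.
3. Wipe, briefly rinse with water, dry and reweigh. Calculate f as gain divided by initial mass m.
4. For each sheet, compute C = A/[m(1 + Kf)], where A is the blank-corrected amount and K is the congener's lipid/PDMS partition coefficient, or roughly 23.
5. Apply your threshold to corrected ratios within each porpoise.

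The organ pattern is thinly documented and may reverse in individuals, so include replicates and weighing blanks.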